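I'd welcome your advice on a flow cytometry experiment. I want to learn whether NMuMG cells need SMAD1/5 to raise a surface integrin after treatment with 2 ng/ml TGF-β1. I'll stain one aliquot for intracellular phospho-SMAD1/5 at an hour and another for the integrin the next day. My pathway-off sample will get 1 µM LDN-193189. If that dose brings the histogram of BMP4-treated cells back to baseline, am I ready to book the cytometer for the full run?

How completely LDN-193189 suppresses phospho-SMAD1/5 in NMuMG depends on the ligand. At 1 µM it abolishes BMP4's effect but leaves part of TGF-β's, whichever instrument you read it on. Your BMP4 histogram could thus look perfect while residual SMAD1/5 activity supports the integrin increase.

Give the pathway-off sample 0.125 µM of the TGFBR1 inhibitor SB-431542 along with the LDN-193189. Induced phospho-SMAD1/5 then becomes undetectable, and the SMAD2 arm stays largely active. Stick to that small amount, because both arms disappear at 10 µM. Book the run with this two-drug sample included.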